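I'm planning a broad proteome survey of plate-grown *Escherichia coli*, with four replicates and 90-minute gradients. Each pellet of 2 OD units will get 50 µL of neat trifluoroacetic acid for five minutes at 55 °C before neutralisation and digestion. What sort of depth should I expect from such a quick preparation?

You're relying on a chemical alone to open intact cells, so it matters what encloses them. An envelope that holds out keeps its contents from being counted. That may be why this same treatment finds about two-thirds fewer peptides than bead-beating in *Staphylococcus aureus*, despite killing the cells and giving an ordinary protein yield.

Such a loss needs an organism that the acid extracts poorly. Yours is *E. coli*, where the method is already known to rival bead-beating in peptide identifications, at just your pellet size, time and temperature.

Expect normal depth for your instrument, often 35–55% of protein-coding genes in a single run, counting proteins with at least two peptides. Neutralise with 450 µL of 2 M Tris base and carry on.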